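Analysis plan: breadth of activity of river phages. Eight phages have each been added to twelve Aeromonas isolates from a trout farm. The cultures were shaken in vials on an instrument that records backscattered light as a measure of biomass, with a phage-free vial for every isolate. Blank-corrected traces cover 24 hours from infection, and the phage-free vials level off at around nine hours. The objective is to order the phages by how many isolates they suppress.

Each trace will be integrated over a fixed 0–24 hours and divided by the area for its phage-free partner. Ratios below 0.8 will count as suppression, provided that this threshold lies outside control variation on this instrument. We will not stop at the control's plateau, as the conventional virulence index does, because some phages lyse cultures only afterwards and would appear inactive whichever sensor records the biomass. Phages will be ranked by isolates suppressed. Speed will be listed separately, as the first time the cumulative area ratio drops below 0.8.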